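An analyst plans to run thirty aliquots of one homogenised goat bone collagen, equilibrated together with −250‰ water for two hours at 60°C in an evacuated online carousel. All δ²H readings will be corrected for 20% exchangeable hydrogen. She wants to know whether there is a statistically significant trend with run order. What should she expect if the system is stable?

The correction is inherited from another method, and such figures pull predictions toward their source. Rates learned from all-DNA reactions similarly exaggerate how fast DNA is displaced from a synthetic analogue. Here, 20% reflects mostly offline work, possibly inflated by re-adsorbed moisture, while online collagen can show about 6%. Laboratories vary, so anyone reporting absolute values should check the fraction with two waters.

To mislead this analyst, however, the error would have to create or conceal a trend. With one collagen, one water and one assumed fraction, every reading receives the same shift and scaling. The values may be tens of per mil off, but the slope and its standard error scale together, leaving significance untouched.

She should expect a flat line within scatter, and can apply the correction and regress on run order as planned.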